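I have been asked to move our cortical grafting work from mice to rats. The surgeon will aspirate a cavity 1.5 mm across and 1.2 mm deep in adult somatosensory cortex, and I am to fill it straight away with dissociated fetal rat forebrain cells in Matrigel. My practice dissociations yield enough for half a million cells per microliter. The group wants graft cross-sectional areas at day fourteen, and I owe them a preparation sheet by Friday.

The choice that matters most is how much Matrigel goes in the tube. My instinct says half, to clear the 3-4 mg/mL normally advised for a firm gel. But these cells will be tightly packed inside a small hole. In mice under those conditions, one part Matrigel to four parts medium sets well enough at around 2 mg/mL. Going up to 1:3 or 1:2 tends to make graft size erratic and leave spaces at the host border, which would spoil the very measurement I need. Perhaps the walls provide support while soft matrix lets cells spread, but that is a guess.

I will therefore center the sheet on 1:4. Support for it is slim, other labs have mixed results, and rat cells are a further change, so I must titrate it myself.

At the bench, I will write down the lot's protein concentration, mix 10 µL of Matrigel with 40 µL of cold medium, and use enough to bring the pellet to 500,000 cells/µL. The mouse recipe includes 20 ng/mL VEGF and methylprednisolone. I don't know what each contributes, so I will keep both fixed.

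In surgery, we will rinse until the bleeding ends, allowing 5-20 minutes. The cavity holds π × 0.75² × 1.2, or about 2.1 µL, and I expect to top up by roughly 0.5 µL as fluid soaks away. Gelling takes 10-30 minutes, after which the coverslip goes on. I should not reach for more Matrigel just because it looks runny at minute ten.

The first rats will get 1:3, 1:4 or 1:5. On day fourteen I will compare area, spread between animals, border gaps and how evenly the cells lie. I will also measure vessel density against the other hemisphere, since 1:5 may trade some size for more vessels. If I find set grafts with gaps, my next mix will be thinner.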